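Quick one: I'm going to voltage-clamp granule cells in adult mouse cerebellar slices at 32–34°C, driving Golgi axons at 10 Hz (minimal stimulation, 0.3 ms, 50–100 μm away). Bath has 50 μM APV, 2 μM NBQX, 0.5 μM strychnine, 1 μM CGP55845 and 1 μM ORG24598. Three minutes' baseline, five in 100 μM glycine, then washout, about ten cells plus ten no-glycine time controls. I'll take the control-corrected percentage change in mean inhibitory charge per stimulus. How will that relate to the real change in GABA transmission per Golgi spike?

Charge per stimulus stands in for charge per spike only if glycine leaves axon recruitment unchanged, and minimal stimulation has little margin. Could glycine receptors hyperpolarize the Golgi cells and add failures? Strychnine at 0.5 µM is roughly 15 to 50 times its inhibition constant, pushing a glycine EC50 of around 100 µM or more into the millimolar range. Even with GlyT1 blocked, 100 µM should activate about 1% of receptors or fewer. Mimicking a sizeable effect would require many lost spikes, and so little conductance is unlikely to cause that in a directly stimulated axon.

GlyT2 remains active and its uptake is electrogenic, but I expect only a small depolarizing current, unlikely to alter recruitment much when stimulation is reliable at baseline. Glycine entering this way and competing with GABA for vesicle loading would be a real change in transmission.

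I also wonder whether five minutes is long enough. Bath exchange and penetration take roughly a minute or two, while 3,000 stimuli should release hundreds of vesicles or more per active site, enough for substantial turnover of the recycling pool. An average over the whole application would dilute a developing effect, whereas the last minute should capture it. Ordinary rundown is covered by the time controls.

I expect the corrected percentage change to approximate the real change in GABA transmission per Golgi spike, in both direction and size. I would use the last minute of glycine, include failures in the mean and subtract the prestimulus holding current before integrating.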